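How much of an assembly survives being isolated? In mildly heated yeast, a protein can form visible foci and yet be absent when stress granules are spun down, although the usual markers are there. Its attachment probably fails during lysis, and crosslinking the cells beforehand can preserve it.

Ribosomes divided into subunits with EDTA also emerge incomplete. Withdrawal of magnesium relaxes their RNA and frees certain proteins, which then appear unrelated to the subunit that carried them. In each case, fragile attachments yield first, and the surviving bulk gives no warning.

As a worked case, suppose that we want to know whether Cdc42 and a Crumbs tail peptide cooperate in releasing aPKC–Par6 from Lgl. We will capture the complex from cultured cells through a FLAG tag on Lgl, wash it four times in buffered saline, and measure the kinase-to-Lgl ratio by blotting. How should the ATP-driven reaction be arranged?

This complex, too, must pass through lysis and separation, so we should ask what it holds least firmly. The three proteins correspond to the granule markers or the subunit core. The counterpart of the lost protein is probably ADP, retained in cells after the first phosphorylation. Its slow departure appears to be the regulated step. Isolated complexes behave as mostly nucleotide-free, however, and ATP alone releases about 80% in 2.5 minutes, leaving almost no room to see cooperation.

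Crosslinking, the yeast remedy, would prevent the release we want to measure. Instead, we recreate the product state by incubating the washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Ten to fifteen minutes is a starting point to verify. At 16 °C, add 1.4 µM Cdc42 Q61L with 100 µM GTPγS, 100 µM peptide, both or neither, followed directly by 100 µM ATP. Sample over 15 minutes, confirm that ATP alone now releases little, and compare initial rates.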